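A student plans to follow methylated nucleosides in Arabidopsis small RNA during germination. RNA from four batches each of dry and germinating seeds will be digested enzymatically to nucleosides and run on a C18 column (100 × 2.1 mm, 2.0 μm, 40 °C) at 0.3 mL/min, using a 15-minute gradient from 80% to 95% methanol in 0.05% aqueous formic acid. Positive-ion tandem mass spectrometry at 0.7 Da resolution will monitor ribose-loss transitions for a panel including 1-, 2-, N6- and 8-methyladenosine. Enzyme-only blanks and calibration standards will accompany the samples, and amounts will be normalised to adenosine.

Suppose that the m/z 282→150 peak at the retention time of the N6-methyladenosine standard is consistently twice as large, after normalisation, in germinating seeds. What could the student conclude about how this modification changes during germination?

Assigning this peak to N6-methyladenosine depends entirely on the chromatography. All four methyladenosines have the same formula and lose ribose to give the same 282→150 transition, so the mass spectrometer cannot distinguish them, and better mass resolution would not help.

The gradient is therefore the critical step. Nucleosides are polar and are normally separated on C18 starting from almost pure water, with methyladenosines eluting at modest methanol percentages. At 80% methanol they will be essentially unretained. This column holds roughly 0.2 mL of mobile phase, so at 0.3 mL/min all four should emerge together at about 0.7 minutes. The controls could still look satisfactory: enzyme blanks would be clean, and each standard injected alone would give a linear calibration and a retention time matching the sample peak.

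The resulting error is likely to be large. Small RNA preparations are usually rich in tRNA, in which 1-methyladenosine is abundant, and this readily ionised nucleoside could dominate the combined signal. A rise in it, or in the proportion of tRNA, could double the peak while N6-methyladenosine stayed constant or fell. Salts and the major nucleosides would also elute at the solvent front and suppress ionisation. Normalising to co-eluting adenosine may offset some of that, but it cannot separate isomers.

The student could conclude only that the combined methyladenosine signal relative to adenosine has doubled, with no conclusion about N6-methyladenosine itself. The method should be rerun from about 2–5% methanol with a shallow gradient, after showing that a mixture of all four standards is resolved. Spiking a digest, ideally with isotope-labelled N6-methyladenosine, would then confirm the assignment and correct for suppression. Digestion should also stay near neutral pH, since alkali converts 1-methyladenosine into the N6 isomer.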